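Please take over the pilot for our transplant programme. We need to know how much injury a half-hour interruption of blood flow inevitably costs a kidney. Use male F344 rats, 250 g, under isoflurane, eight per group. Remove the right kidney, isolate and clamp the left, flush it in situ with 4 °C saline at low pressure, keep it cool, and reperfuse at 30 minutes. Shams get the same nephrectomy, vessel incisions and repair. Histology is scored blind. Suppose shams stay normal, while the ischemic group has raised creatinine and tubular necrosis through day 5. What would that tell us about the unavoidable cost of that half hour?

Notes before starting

Before booking animals, I need to work out what this result would let me tell the programme. Raised creatinine with necrosis would be real injury. Removing the right kidney raises the load on the left, but the shams share that, along with the isoflurane and vessel repairs. Blind scoring and eight per group should be adequate for a lesion this obvious. Those aren't my worries.

The severity bothers me, though. Half an hour of warm ischemia can certainly damage rat tubules. Proper cooling cuts oxygen demand roughly tenfold, and transplanted kidneys routinely function promptly after much longer cold intervals. Dysfunction lasting five days after thirty cold minutes would make me suspect our handling before accepting a biological minimum.

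What does the ischemic group get that shams don't? Besides interrupted flow, it gets a saline flush, chilling and rewarming. Saline is convenient for clearing blood, but has no buffer or impermeant to oppose acidosis and swelling when cold slows the sodium pump. Low pressure limits mechanical damage without fixing that, though findings are mixed on how much harm cold saline does over so short an interval. Also, this kidney weighs about a gram and lies in a warm abdomen, so 4 °C fluid doesn't guarantee cold tissue for long. Either could contribute, and normal shams exclude neither. Even perfectly reproducible injury would show only what this particular procedure costs. A gentler one might cost almost nothing.

I'd report the result as injury from our saline flush, cooling and clamping protocol, at most an upper limit on the unavoidable cost. I'm very sure of that limitation, and fairly confident much of the damage would be preventable, though I can't yet assign its cause.

I'll run the pilot with one additional thirty-minute group flushed with a proper preservation solution such as HTK, and log kidney temperature in both clamped groups. If those kidneys recover promptly, the saline group's injury wasn't inevitable. If they don't, the temperature traces will help show whether we ever achieved the protection we intended.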